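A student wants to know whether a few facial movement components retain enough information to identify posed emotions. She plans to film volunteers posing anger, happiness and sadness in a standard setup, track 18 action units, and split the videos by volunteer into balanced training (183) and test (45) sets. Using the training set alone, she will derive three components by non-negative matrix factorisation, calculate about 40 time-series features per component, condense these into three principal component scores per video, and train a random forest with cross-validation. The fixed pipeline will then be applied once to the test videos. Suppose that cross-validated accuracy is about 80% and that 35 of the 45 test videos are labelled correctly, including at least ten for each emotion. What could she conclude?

She could conclude that three facial movement components, even when condensed to three scores per video, retain enough information to identify these posed emotions well above chance in new volunteers filmed in the same setup.

The test accuracy is 35 of 45, or 78%, against a chance expectation of 15 of 45. A rough 95% interval is 63 to 89%. If each volunteer contributes several videos, the interval may be somewhat wider, but the margin over 33% is far too large for that to alter the conclusion. At least ten of the 15 videos were correct for every emotion, so the result does not rest on one easy category, although these counts are too small to rank the emotions reliably.

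With about 120 features and 183 training videos, overfitting is a natural thought. To inflate the test result, however, information from the test videos or the people in them would have to enter the fitting. The split was by volunteer, every step was learned from the training set, and the fixed pipeline was tested once. The test score is therefore a fair estimate, and its closeness to the cross-validated 80% is what one would expect from a model that generalises.

Compression may have discarded some useful detail, but her question was whether enough remains. It does: this compact description identifies posed anger, happiness and sadness in roughly three quarters to four fifths of new videos.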